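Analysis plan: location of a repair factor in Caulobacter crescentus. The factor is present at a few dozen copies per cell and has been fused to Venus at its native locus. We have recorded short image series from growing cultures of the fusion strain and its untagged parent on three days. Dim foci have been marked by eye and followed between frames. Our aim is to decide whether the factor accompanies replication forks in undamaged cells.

A fluorescent protein attached to nothing can form dim, seemingly fixed foci at plausible fork positions. Around 30% of cells may show them while untagged cells stay below 1%, so the parent strain could miss most of our background. The evidence is mixed across laboratories, and we will check whether this happens in Caulobacter on our microscope.

Our primary comparator will be Venus alone, made by removing the factor's coding sequence while preserving its expression signals. After comparing brightness and growth, we will score both strains identically, separating stable from transient foci.

For each independent experiment, we will record the fractions with stable foci, f for the fusion and b for Venus alone. If f exceeds b beyond replicate variation, (f − b)/(1 − b) will approximate the fraction with specific foci, assuming the two sources are independent.

We will claim fork association only if the fusion also exceeds its level in verified non-replicating cells. Tagged replisome subunits of known stoichiometry will set our detection limit, and absent any excess we will report "not detected" at that limit.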